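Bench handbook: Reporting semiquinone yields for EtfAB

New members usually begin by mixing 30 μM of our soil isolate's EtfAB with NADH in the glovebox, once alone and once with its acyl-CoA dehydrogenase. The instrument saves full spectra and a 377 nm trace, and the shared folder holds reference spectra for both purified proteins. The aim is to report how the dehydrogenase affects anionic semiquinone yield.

A quick fit could report suppression where yield actually rose, because binding can lower the radical's absorbance.

1. Mix preformed semiquinone with dehydrogenase anaerobically, without additional reductant. Compare with the dilution-corrected sum of separate spectra to expose optical changes. Only one pair provides precedent, so check ours.

2. Examine that mixture by electron paramagnetic resonance (EPR), since radical loss also lowers absorbance.

3. Report yields from frozen, matched endpoints with and without dehydrogenase, using nonsaturating EPR double integrals calibrated against spin standards. These counts do not depend on extinction coefficients.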